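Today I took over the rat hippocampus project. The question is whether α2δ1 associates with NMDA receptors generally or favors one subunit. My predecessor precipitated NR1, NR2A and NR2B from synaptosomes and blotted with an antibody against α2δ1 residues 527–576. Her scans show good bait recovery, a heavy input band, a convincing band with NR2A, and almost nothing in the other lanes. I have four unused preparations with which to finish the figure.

Writing "NR2A-specific" now could turn a shared association into a selective one. Those empty lanes may hold α2δ1 in a form this antibody barely sees, and the input band says nothing about whether each bound pool is visible. I also cannot square NR2A being positive with NR1 being negative, because assembled receptors need NR1.

The essential change is to score all three baits with two separate epitopes. The α2 N terminus will be my main readout, δ1 will confirm it, and 527–576 becomes supplementary.

Each reduced eluate therefore goes onto three gradient gels, alongside input and control IgG precipitate. Transfer will be to 0.2 µm PVDF, since δ1 is only about 17 kDa before glycosylation, against 140–150 kDa for mature α2. I need secondaries that ignore IgG chains at those positions, and uncropped images so that possible α2 breakdown near 75 kDa gets its own entry.

If both new probes repeatedly beat the IgG control, I will call that bait associated. I will write "no detectable association" only where the bait came down well and all three probes show nothing.

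The antibody problem rests on little published evidence, so I want to see it for myself. Using unsaturated exposures, I will calculate internal signal divided by N-terminal signal per precipitate, then rerun with N-terminal signals matched. Ratios that still differ would suggest unequal recognition.

Could sugars be responsible? I will heat a share of the washed beads at 100°C for 10 minutes in pH 7.7 phosphate buffer containing 0.5% SDS and 1% β-mercaptoethanol, cool them, and bring octylthioglucoside to 0.65%. PNGase F and mock digests then run for 18 hours at 37°C before blotting with both α2 antibodies. Real α2 should move to roughly 100 kDa, but only a restored internal signal would support masking.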